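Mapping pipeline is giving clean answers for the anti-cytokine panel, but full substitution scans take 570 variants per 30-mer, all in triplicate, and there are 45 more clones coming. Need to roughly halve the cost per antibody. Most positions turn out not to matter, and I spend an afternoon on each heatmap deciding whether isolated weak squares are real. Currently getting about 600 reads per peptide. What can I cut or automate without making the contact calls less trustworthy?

I'd scan in two stages and keep the triplicates. Start with alanine substitutions (glycine for native alanines), then fully substitute only the sensitive stretch plus one residue either side. Ten positions means about 220 variants in total. If a second synthesis is too slow or expensive, use eight chemically varied substitutions everywhere, giving 240. Either way, skip cysteine substitutions, which in barcoded peptide assays tend to lower enrichment even outside the epitope.

If sequencing dominates your costs, try 300 reads per peptide first, since counting noise only rises from about 4% to 6% at average depth.

Automate the calls with limma, comparing each variant with its parent at 5% FDR. Call a position critical only when most substitutions, say two thirds, bring binding near background, and list consistent partial losses separately. Flag isolated squares without chasing them, since flanking changes can reproducibly shift scores either way without marking a contact.

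Before switching, subsample your finished scans to the cheaper design and check that the calls survive.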